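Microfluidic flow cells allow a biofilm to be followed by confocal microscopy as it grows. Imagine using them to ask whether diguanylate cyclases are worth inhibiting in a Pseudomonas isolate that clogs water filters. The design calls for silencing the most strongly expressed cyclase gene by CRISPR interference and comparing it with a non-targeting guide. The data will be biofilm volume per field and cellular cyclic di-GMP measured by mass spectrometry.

Silencing one gene tests one member of a family, however good the imaging. The copy that supplies most of the measured product need not be the copy whose loss changes behavior. In passaged Acinetobacter baumannii AB5075, a ppk1B mutant has less starvation-induced polyphosphate but retains biofilm and motility, whereas a ppk1A mutant has weaker biofilm and motility with no clear fall in that polyphosphate. Laboratories have obtained differing results, and whether the pattern extends to other families is unsettled, so check for it in the filter isolate.

Begin by searching the genome for proteins similar to the cyclase, and list anything else that makes cyclic di-GMP. Build a silencing strain for each paralog and verify the knockdown. Then take the essential step of measuring both product and biofilm in every strain. Never exclude a strain from imaging because its cyclic di-GMP looks normal.

Run each beside a non-targeting control matched for passage history and any colony phase variant. Include fresh and passaged cultures, growth measurements and a cell-free channel as a blank. Measure product under flow as well as in any condition used to stimulate its synthesis. Where fresh and passaged cultures disagree, restrict the conclusion to cultures with the same history. If an inhibitor is available, compare it with vehicle in every strain, remembering that a lack of added effect may only mean the assay has reached its floor.

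A strain that grows normally but makes less biofilm identifies a candidate without explaining the defect. Silencing can also repress downstream genes, and cultures can acquire other changes. Try restoring the gene in a form the guide cannot recognize, or make an independent in-frame deletion, before naming the target.

If no single knockdown matters, test combined losses, using deletions to exclude residual activity. Retain the family if any member's loss reduces biofilm, and reject it for this endpoint only if biofilm persists with every copy gone.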